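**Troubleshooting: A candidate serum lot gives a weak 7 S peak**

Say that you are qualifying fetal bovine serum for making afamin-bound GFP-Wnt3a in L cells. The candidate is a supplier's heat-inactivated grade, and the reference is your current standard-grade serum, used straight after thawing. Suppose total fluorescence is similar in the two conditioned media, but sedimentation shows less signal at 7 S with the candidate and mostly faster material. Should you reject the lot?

**Likely cause:** The comparison mixes up lot and treatment. Serum preheated at 56 °C provides too little functional afamin, so the 7 S complex declines and large assemblies rise slightly. Rejecting the lot now could mean discarding good serum.

**Action:**

1. Request the candidate lot in unheated form. Heat half by the supplier's protocol, since the effect of any particular heating time is not established.
2. Condition media in parallel with both halves and the reference, each at 8% in FluoroBrite DMEM. Include nonexpressing cells to identify the 4.2 S background.
3. Run unconcentrated, detergent-free samples at 42,000 rpm and 20 °C. Fit c(s) and correct for measured viscosity and density.
4. Compare the 7.0 S areas as fractions of the total. About a third is normal for unheated serum. About half will lie at 9.6 S and above, and this material can still signal.

**Decision:** If the unheated half matches the reference, buy that lot unheated. If only heated stock is available, titrate purified human afamin into the culture medium to raise the 7.0 S fraction.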